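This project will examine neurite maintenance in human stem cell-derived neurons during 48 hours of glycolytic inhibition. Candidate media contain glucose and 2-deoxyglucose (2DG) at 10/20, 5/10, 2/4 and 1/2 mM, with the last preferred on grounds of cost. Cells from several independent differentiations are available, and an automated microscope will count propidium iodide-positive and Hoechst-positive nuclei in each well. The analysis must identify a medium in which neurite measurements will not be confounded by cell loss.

Neuronal survival under 2DG can depend on absolute glucose concentration even when the sugar ratio is constant. At 1:2, more dilute mixtures can kill more cells despite supplying less inhibitor. We will therefore analyze the four media separately and will not presume that the cheapest is the mildest.

Death will be calculated as propidium iodide-positive nuclei divided by Hoechst-positive nuclei. Within each differentiation, excess death will be the value for a mixture minus that for a control with the same glucose and mannitol substituted for 2DG. Differentiations will serve as replicates.

A glucose-only series, including 1 mM, will reveal harm from low glucose itself. It cannot qualify a mixture, because an otherwise adequate supply may fail under inhibition.

We will advance a medium only if it shows no excess death through 72 hours and lowers NADH/NAD+ after about two hours. Our leading candidate is 10/20 mM, although its support comes from sparse mouse data and it is not established for human cells. If every candidate fails, we will test additional glucose.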